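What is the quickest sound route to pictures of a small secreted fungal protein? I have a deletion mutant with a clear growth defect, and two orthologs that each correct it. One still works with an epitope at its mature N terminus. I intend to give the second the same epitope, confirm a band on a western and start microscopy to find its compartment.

Show that the new fusion corrects the growth defect before you image it. Compare about three independent lines with the untagged complement, empty-vector mutant and wild type, keeping signal peptide, regulatory sequences and host matched. In proteins of this kind, a tag that one ortholog tolerates can inactivate the other at the very same position. The inactive protein can still give a band and reach the right compartment. Image the second fusion if it rescues like its untagged version, and otherwise use your working fusion as a surrogate, checking its compartment against native protein on fraction blots.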